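An immunologist would naturally assume that an antibody which never halves infection by an HIV strain is inactive against it. But some antibodies have real effects that level off below that mark. The customary 50% cutoff scores all those strains as resistant, and the antibody's reach is understated.

Any pass mark drawn from textbook examples can erase a whole category of real ones. Developmental biologists set such marks whenever they sort cells.

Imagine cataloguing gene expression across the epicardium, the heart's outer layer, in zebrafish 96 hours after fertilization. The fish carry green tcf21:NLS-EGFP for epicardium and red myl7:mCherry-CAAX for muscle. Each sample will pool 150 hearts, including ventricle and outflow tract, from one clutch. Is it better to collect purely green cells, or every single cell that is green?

The first option sounds cleaner, but it too defines success by the ideal specimen. Some epicardial cells on the ventricle of these fish glow faintly red, and nobody knows why. Like the partly inhibited strains, they land on the wrong side of the line. The catalogue would short-change the ventricle and probably exaggerate the outflow tract.

An immunologist can justify a gentler cutoff with control antibodies. Here the question is which cells carry the signal, and that takes a microscope. Examine thin optical sections of intact hearts of the same age, and count two-coloured cells by region. If they belong to the outer layer, collect every live green cell, reserving the name "muscle" for red-only ones. Then confirm that the harvest is rich in the epicardial transcripts postnb, wt1a and aldh1a2, and poor in those for contractile proteins.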